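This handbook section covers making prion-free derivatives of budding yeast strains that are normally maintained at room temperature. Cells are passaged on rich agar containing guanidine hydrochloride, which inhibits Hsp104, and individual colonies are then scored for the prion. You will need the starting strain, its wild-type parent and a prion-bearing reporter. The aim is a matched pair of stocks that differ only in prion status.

Standard protocols specify 3 mM, but this nearly harmless dose at 30°C can slow or abolish wild-type colony formation around 22°C. Poor growth there is therefore no evidence of Hsp104 dependence.

1. Work at 30°C, or as near as the strain allows. Evidence is qualitative and covers few strains, so no safe cutoff is known.

2. For cooler work, spot serial dilutions of strain and parent on 0, 0.5, 1, 2 and 3 mM at the intended temperature. This step matters most, because streaks can conceal inhibition.

3. Grow the parent on the same batch at 30°C to check the plates.

4. Compare colonies at matched times and again later, since some are merely delayed. Divide dilution-corrected counts with drug by those without, and adopt the highest dose that dependably produces single colonies.

5. Passage the reporter under those conditions and score it without drug against untreated cells, because reduced doses may cure incompletely.

6. If no dose supports both growth and curing, express dominant-negative Hsp104 transiently, which removes Hsp104-dependent prions without guanidine.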